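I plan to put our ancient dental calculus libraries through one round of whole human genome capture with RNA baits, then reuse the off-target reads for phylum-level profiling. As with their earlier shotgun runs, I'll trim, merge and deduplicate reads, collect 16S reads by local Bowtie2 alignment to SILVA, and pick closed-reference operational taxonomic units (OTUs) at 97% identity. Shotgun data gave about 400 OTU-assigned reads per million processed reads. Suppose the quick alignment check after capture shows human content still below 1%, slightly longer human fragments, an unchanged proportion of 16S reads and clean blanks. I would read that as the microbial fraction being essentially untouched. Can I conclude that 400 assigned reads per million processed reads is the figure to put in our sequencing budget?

Let's see what capture could do to these libraries besides enriching human DNA. With human content below 1%, hardly any microbial reads are displaced, and clean blanks argue against reagent contamination. Baits made from a whole human genome include ribosomal sequences, which could pull down conserved stretches of bacterial 16S, but your unchanged 16S proportion argues against any large net enrichment.

The longer human fragments give me more pause. Hybridisation, washing and bead clean-ups can all select on length, and reamplification adds its own length and GC bias. Your microbial reads are the molecules that stuck around through those same steps, so they may have shifted too, even with their overall share intact.

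Would that matter if the 16S proportion is the same? Well, your 400 is the product of two things, the fraction of reads collected as 16S and the fraction of those assigned to an OTU. Local Bowtie2 alignment is forgiving, since it can clip the ends and accept a partial match. Closed-reference picking typically demands 97% identity across essentially the whole read, which allows one mismatch at 50 bases and two at 70. Longer reads may absorb terminal damage better, but they also reach further into variable regions where an ancient organism differs from its nearest reference. Any chimeras from reamplification could likewise pass the first step and fail the second. So the assigned fraction could move appreciably, in a direction I wouldn't bet on, while your quick check looks identical.

There's also the denominator. Capture and extra PCR can raise duplication, and you pay for raw reads, so each million processed reads may cost more than before.

So no, I wouldn't budget on 400 yet. Take the post-capture reads from your quick check all the way through OTU picking, where a few hundred assignments per library would fix the rate to roughly 10–15%. Budget from that measured rate, converted to raw reads with duplication projected to your intended depth.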